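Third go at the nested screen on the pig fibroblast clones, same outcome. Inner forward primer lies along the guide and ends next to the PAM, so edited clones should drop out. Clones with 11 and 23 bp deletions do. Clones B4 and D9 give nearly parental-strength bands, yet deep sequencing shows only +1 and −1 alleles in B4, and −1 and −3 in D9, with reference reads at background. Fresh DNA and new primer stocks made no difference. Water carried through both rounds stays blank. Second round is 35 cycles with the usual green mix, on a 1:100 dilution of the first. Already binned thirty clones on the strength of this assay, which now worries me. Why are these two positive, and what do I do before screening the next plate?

At a standard mix's 1.5 mM or more MgCl₂, Taq can extend primers mispaired on small indels, and 35 nested cycles bring that to plateau. Trust the sequencing.

1. Recover any binned clones you can from frozen stocks or duplicate plates. Those discarded for giving a band may include knockouts.
2. Hotter annealing or lower magnesium can suppress mispriming. Which suffices varies, so test both on B4, D9 and parental. Try a 60 to 70 °C gradient with fewer cycles. Separately, titrate 0.75, 0.8, 0.85, 0.9, 1.0 and 1.2 mM MgCl₂ in magnesium-free buffer with 200 µM dNTPs. Choose conditions where only parental amplifies in three repeats.
3. Failing that, use one flanking PCR of about 500 bp and 30 cycles. Sanger sequence it and analyse with ICE or TIDE against parental, or use barcoded amplicon sequencing.
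4. Freeze the next plate before discarding anything, and sequence dropouts that gave a first-round product.

B4 has two frameshifts and is worth keeping. D9's −3 allele is in frame and may retain function.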